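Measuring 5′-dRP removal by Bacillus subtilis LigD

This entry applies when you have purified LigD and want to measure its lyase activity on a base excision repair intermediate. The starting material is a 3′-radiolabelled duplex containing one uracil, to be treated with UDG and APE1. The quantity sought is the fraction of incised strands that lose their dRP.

1. Include 0.64 mM MnCl₂ and the templated nucleotide, such as 10 µM dCTP opposite G. The lyase chemistry needs neither, but LigD detectably releases dRP here only when it can fill the gap. Omitting them gives a false negative.
2. Incubate 57 nM LigD with 0.53 nM DNA for 30 minutes at 30°C to allow filling and release.
3. Add 100 mM fresh NaBH₄ on ice to preserve unreleased dRP for urea-PAGE.
4. Count sealed and unsealed dRP-free products against a no-LigD lane, since both represent release. Treat roughly half to two-thirds as normal.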